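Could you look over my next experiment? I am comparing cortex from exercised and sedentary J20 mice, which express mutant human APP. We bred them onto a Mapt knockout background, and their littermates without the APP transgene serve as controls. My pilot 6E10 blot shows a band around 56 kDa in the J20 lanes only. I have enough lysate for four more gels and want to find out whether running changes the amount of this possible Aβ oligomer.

Your controls suit these animals, and you can go ahead with the standard comparison.

A band of that size needs an extra genetic control when mice express human tau as well as human APP. Lysate from a mutant tau line lacking human APP can show 6E10 reactivity around 55 kDa, perhaps because the antibody binds tau, although this rests on little evidence. In those models, running a tau-only transgenic is the way to check. Your breeding removed mouse tau and introduced no human tau, so that explanation cannot apply. Your littermates differ from the J20 mice by the APP transgene, which is exactly the comparison you need.

I would use the four gels as follows.

1. Use the first for a dilution series of pooled J20 lysate, with a littermate lane and synthetic Aβ. Choose a load and exposure at which the band responds linearly.
2. Load the second with two identical sets of samples and cut the membrane. Probe one half with secondary alone to reveal IgG heavy chain near 50 kDa. Probe the other with an APP C-terminal antibody to identify precursor fragments, including C99 near 12 kDa.
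3. Use the third to test Aβ content. Immunoprecipitate with Aβ40 or Aβ42 end-specific antibodies and blot with 6E10, including an antibody-only lane so that heavy chain from the precipitation is not mistaken for your band.
4. Run the exercise comparison on the fourth. Intermix the groups, load equal protein, and include a littermate control.

Measure the band without knowing each sample's group, normalize to total protein, and treat each mouse as one observation. If the identity checks hold, report the difference between exercised and sedentary animals, with its confidence interval, as a difference in an Aβ-containing species near 56 kDa. No tau transgenic tissue is needed.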